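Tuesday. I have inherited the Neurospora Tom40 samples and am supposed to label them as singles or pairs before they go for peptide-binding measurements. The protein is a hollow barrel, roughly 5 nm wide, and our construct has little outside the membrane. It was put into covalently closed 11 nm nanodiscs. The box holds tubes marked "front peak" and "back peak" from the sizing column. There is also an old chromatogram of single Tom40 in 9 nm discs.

Ordinarily I would call the front peak pairs, but that assumes added protein enlarges the particle. This belt cannot lengthen. A second barrel pushes lipid out, and fitting 10 nm of protein into a 9 nm bilayer should give a lean oval. Pairs could therefore run behind singles, even where the old, smaller-scaffold singles ran, so that chromatogram cannot settle my labels. I will pencil "pairs?" on the back peak. The precedent is thin, so I will keep the tubes apart and count barrels in each by cryo-EM before sending anything.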